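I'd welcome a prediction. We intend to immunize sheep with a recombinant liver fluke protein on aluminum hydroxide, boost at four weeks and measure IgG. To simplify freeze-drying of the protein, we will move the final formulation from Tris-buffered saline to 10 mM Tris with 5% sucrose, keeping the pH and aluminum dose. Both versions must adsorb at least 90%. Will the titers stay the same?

Your case for equivalence rests on a stage that comes well before the outcome. Two preparations can match at that stage and part company afterwards, because the measurement asks nothing of the later steps. Fly geneticists meet this when the actin cones that separate developing sperm travel normally in a mutant, yet leave many sperm without their own membranes.

Here, loading the particles is like the cones' journey, and raising antibody is the work that may be left undone. You could adopt a weaker vaccine believing it unchanged, and later blame the antigen.

I suspect that titers may fall, because your switch removes nearly all the ionic strength, and sucrose supplies none. With influenza stem protein in mice, low-salt alum adsorbs over 90% yet immunizes much worse than alum with 140 mM NaCl. Altered aggregation is a possible reason, and whether your protein behaves that way in sheep is unknown.

Keep a version with 140 mM NaCl in the final mixture, adding it at reconstitution if necessary. Check that the protein remains adsorbed with its epitopes intact. Then compare both versions at fixed aluminum over three antigen doses spanning a hundredfold range, and drop the salt only if the antibody responses hold up.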